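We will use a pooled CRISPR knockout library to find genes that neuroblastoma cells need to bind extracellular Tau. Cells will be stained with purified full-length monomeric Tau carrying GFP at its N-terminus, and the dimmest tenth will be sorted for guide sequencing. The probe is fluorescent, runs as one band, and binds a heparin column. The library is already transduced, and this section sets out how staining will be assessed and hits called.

Sorting will wait until both tag orientations have been compared on parental cells. A bulky N-terminal partner can eliminate Tau's surface binding despite intact heparin-binding repeats, probably by obstructing a nearby membrane-binding region. The dim gate would then collect cells largely at random. This effect is known for APEX2, on narrow evidence, and needs checking for the similarly sized GFP.

We will purify C-terminally tagged Tau-GFP, our default probe, and free GFP. All three proteins will be titrated at equal molarity around 200 nM for 30 minutes at 4 °C without serum, followed by cold washes and cytometry. After correcting for each preparation's brightness per mole, we will subtract the median fluorescence with free GFP from that with each fusion.

The screen will use the fusion whose difference increases with dose. One flat curve will suggest tag interference, while two will prompt a test of untagged Tau. Genes whose guides are enriched in dim cells relative to unsorted cells will be called as hits and retested with Tau lacking GFP.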